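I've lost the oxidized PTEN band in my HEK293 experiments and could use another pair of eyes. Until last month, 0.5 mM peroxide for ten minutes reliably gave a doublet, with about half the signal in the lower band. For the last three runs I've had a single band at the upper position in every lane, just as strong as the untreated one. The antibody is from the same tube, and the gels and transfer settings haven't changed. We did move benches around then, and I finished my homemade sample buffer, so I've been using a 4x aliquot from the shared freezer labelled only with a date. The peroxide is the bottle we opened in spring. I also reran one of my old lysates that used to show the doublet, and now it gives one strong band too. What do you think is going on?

My best bet is that the shared sample buffer contains DTT or mercaptoethanol. The lower band is PTEN with an intramolecular disulfide, so reducing it moves all the signal into the upper band. Your old lysate points the same way, since tired peroxide couldn't undo oxidation that had already happened.

1. Make fresh 4x buffer without reductant: 250 mM Tris pH 6.8, 8% SDS, 40% glycerol and a little bromophenol blue.
2. Take a treated lysate that has never touched the shared buffer, ideally the old one, and run it in fresh buffer, shared buffer, and fresh buffer plus 50 mM DTT. Leave empty lanes between them, because reductant diffuses sideways.
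3. If the doublet appears only in fresh buffer without DTT, you have your answer. Leftover lysates from the three failed runs should be usable too, provided they were stored without the shared buffer.

If the old lysate still gives one band in fresh buffer, it may have changed in storage, so repeat with newly treated cells and fresh running buffer. Lyse with 40 mM freshly dissolved NEM to block free thiols, and check that the lysis buffer contains no reductant. Try a new bottle of peroxide alongside at that stage.

Label your new buffer "nonreducing" and keep it in your own box.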